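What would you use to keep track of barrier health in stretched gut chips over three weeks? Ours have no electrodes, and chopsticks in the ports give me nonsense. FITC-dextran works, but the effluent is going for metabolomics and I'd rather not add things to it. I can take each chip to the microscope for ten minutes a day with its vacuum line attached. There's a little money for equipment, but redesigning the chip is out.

I'd combine daily imaging with a leak assay using something already in your medium.

1. Photograph fixed positions and scan the channel for holes or lifting, though imaging misses subtle junction leaks.
2. If your media differ in phenol red or albumin, measure crossover in a small effluent aliquot. Phenol red reads at 560 nm after alkalinising.
3. With vacuum attached, hold 10% stretch, vent abruptly and film for at least five seconds at 10 fps or more. Fit an exponential and track its time constant against each chip's earlier values and a blank on identical tubing. Mature epithelium can damp recoil, so a fall towards the blank may flag junction loss. This reads mechanics rather than permeability and doesn't work in every setup, so validate it with EGTA and dextran on spare chips.

Run FITC-dextran weekly on sister chips, and on experimental chips after the final collection. If you need resistance, buy four Ag/AgCl electrodes for fixed tubing connectors, though channel resistance will still limit sensitivity.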